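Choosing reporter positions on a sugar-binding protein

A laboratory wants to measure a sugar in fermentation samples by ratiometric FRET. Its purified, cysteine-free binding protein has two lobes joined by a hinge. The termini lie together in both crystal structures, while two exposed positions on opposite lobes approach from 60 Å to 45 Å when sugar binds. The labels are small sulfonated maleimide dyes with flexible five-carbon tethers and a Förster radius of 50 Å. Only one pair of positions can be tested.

Choose the two positions that move. Displacement becomes an unreliable guide when the labels are whole fluorescent proteins, because two bulky insertions may prevent folding or closure, and tightly held fluorophores may respond to rotation. In that case, screening circular permutants on adjacent termini is a sensible first attempt. Here the labels are small and flexibly attached. They leave the backbone uninterrupted and normally sample many orientations, so the orientation factor κ² can be taken as 2/3. On the stationary termini, they would probably report very little.

1. Predict the response from E = 1/[1 + (r/R0)^6], where r is the separation and R0 is the Förster radius. Efficiency should rise from about 0.25 at 60 Å to about 0.65 at 45 Å. The tethers make these figures approximate.
2. Substitute cysteine at both positions, checking that neither residue contacts the sugar or becomes buried on closure.
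3. Purify and reduce the protein, then remove the reducing agent. React it with both dyes at pH 7.0 to 7.5, protected from light.
4. Remove free dye by gel filtration and measure labelling by absorbance. Random labelling leaves some molecules with two identical dyes, which reduces the observed response.
5. Prepare donor-only and acceptor-only samples. Check that sugar does not change their brightness, and that low anisotropy supports the assumption of free rotation.
6. Excite the donor and record complete spectra without sugar and at saturation. Look for falling donor emission together with rising acceptor emission, and confirm that removing sugar reverses the change.
7. Titrate the sugar and plot the acceptor-to-donor ratio against concentration. Repeat with related sugars and mixtures to establish selectivity.
8. Prepare the final standards in sugar-free fermentation medium, and dilute unknown samples into the responsive part of that curve.

If these ordinary controls pass, the distance-based design is ready to use.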